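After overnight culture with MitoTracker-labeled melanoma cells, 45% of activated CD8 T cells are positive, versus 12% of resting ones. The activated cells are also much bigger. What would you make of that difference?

I wouldn't read it as more transfer yet. My first bet is that activated cells are picking up more leaked dye, because they have more mitochondria and usually a higher membrane potential. That's especially likely if you stained and mixed on the same day, since donors keep releasing dye after rinsing. Bigger cells are also more autofluorescent, so a gate drawn on resting cells overcalls them, and they stick more readily to melanoma cells and debris. Real extra transfer is plausible too, but these numbers can't distinguish it.

Start with the files you have. Gate tightly on live CD8 singlets, and set each population's threshold on matching cells cultured with unlabeled melanoma, if you ran them. Plot MitoTracker against forward scatter and compare cells where sizes overlap. A gap that disappears suggests size explains much of it. A shift of the whole population favors dye uptake, whereas a distinct bright subset fits transfer or attached debris.

Next time, give both T cell populations overnight conditioned medium from melanoma cells labeled and washed as before. If that reproduces something like 45% versus 12%, you don't need contact to explain the result. Add a 0.4 µm transwell for continuous leakage and a sample mixed at harvest for handling artifacts. Staining each population directly with a few nanomolar MitoTracker will show how differently they accumulate it. To reduce background, label donors at 25 to 50 nM, wash well, rest them in dye-free medium for about 24 hours and rewash before adding T cells. Your line may need a different interval, so check that activated cells in the transwell read near background while the dividing donors stay bright.

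Clean controls still won't exclude dye passing at cell contacts, so the deciding experiment uses melanoma expressing a mitochondrial fluorescent protein. Label those donors with a spectrally separate MitoTracker too, then sort positive T cells and image them for internal puncta. If activated cells gain more of the protein above their own background, I'd believe the difference, though expect lower percentages. If engineering the donors is impractical, test stringently sorted T cells for a donor-specific mtDNA variant.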